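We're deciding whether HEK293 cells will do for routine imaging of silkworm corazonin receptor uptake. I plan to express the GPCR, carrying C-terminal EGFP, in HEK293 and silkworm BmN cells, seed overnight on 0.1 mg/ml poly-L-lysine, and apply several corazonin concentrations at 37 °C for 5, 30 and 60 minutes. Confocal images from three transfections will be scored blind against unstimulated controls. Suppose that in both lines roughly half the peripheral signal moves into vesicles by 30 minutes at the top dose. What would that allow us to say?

If this comparison misled you despite clean controls, the likeliest culprit would be the 37 °C incubation. BmN cells normally grow near 27 °C, so your reference cells would be warm and probably stressed. Unstimulated wells would reveal redistribution caused by heat alone, but not a changed rate of ligand-driven uptake. Ten degrees could shift that rate roughly twofold, which matters for claims about native kinetics. To overturn your choice of host, though, heat would have to create corazonin-dependent uptake that otherwise doesn't occur, and that is unlikely.

EGFP also labels newly made receptor inside the cell, which could be mistaken for endosomes. That pool appears in unstimulated cells too, and would hardly explain losing half the peripheral signal within 30 minutes.

You could say that the tagged receptor internalises in response to corazonin in both lines, to a similar extent at that dose, time and temperature, and that HEK293 will do for routine uptake imaging. This would not establish identical machinery or physiological rates. If you later need the rate in silkworm cells, measure it in BmN at 27 °C.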